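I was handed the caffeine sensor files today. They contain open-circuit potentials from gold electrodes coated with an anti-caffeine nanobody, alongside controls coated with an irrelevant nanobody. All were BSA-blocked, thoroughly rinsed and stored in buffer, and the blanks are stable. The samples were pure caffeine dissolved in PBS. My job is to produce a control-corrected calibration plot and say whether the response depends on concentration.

Can I trust this control? BSA-blocked nanobody surfaces can change potential when sample proteins touch them, even if those proteins rinse off, and subtraction then misreports the change as signal. That is when an overnight soak in dilute lysozyme is worthwhile. These samples hold only caffeine and salts, however, so there is no protein to cause it, and the buffer blanks match the sample matrix.

I will calculate each electrode's shift from baseline, subtract control from sensor as usual, and plot the differences against concentration with their replicate scatter.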